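Spare capacity conceals damage, because output holds steady until the reserve is spent. Yeast make far more of the carrier Pex7 than they need to move proteins into peroxisomes. A faulty import apparatus can therefore give normal images, with the fault emerging only when carrier is cut about tenfold.

Nematode muscle shows a similar pattern. Its calcium signal can reach full height when the nerve releases little transmitter, probably because the muscle compensates by becoming more excitable. About two minutes of stimulation uncovers the defect as early fatigue.

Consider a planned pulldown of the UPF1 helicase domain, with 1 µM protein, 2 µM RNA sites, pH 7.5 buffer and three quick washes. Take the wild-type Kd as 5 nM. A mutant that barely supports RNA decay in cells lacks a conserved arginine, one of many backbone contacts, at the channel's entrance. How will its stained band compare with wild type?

These conditions supply far more than a full signal requires, leaving room for a hidden loss. Excess RNA stands in for excess Pex7, and the band for peak calcium. Raising Kd to 50 nM would leave 95% bound before washing, inviting the mistaken verdict that affinity is unchanged.

The starting prediction is thus a nearly normal band. Base it on the surviving contacts and on concentration relative to Kd, which probably explain why a conserved, functionally important contact can go with so little effect. Since experience varies between laboratories, verify it. As with Pex7, make the plentiful component scarce: use RNA well below 5 nM, titrate each protein from 0.5 to 500 nM, and compare affinities by gel shift.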